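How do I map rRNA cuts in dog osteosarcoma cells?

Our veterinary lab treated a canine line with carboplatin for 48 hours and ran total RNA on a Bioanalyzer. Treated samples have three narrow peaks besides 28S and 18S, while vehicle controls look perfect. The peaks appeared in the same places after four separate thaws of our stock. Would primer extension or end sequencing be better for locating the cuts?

Best answer: Run a Mycoplasma PCR on the cultures that gave you this RNA before you try either. Clean mammalian cells given chemotherapy typically produce a smear between 28S and 18S and below 18S. Infection can replace that smear with a few narrow peaks, so you could spend months mapping something that clean cells never make.

Your four thaws offer little reassurance, because they would all inherit an infection in the stock. Nor do the perfect controls, since infected cells can have intact rRNA until they are treated.

If the PCR is positive, get clean cells, or cure yours and retest them. Then repeat the carboplatin exposure at several doses and times, extracting vehicle controls alongside. If the peaks give way to a smear, infection is implicated. Keep those smeared samples, because smearing that grows with exposure while controls stay intact is probably the real response.

The evidence for this effect is narrow and may not extend to your dog line. Apoptosis can also give discrete fragments. If your peaks persist in cells that test clean, go ahead and map them.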